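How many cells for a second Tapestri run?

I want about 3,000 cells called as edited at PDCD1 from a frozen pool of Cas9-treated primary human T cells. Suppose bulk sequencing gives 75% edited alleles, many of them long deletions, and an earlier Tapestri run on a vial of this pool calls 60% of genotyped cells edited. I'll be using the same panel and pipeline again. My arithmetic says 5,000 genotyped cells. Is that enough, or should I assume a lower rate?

Your arithmetic is right: 3,000/0.60 gives 5,000 successfully genotyped cells for an expected 3,000 edited calls.

The time to lower a planning rate is when it comes from bulk sequencing of a target with lots of long deletions and you have no single-cell data. At one such PDCD1 site in primary human T cells, Tapestri reports a good deal less editing than bulk, and deletions longer than around 40 bp turn up less often. Someone in that position should compare indel-length histograms from both assays on one pool, using the bulk small-indel fraction as a rough, uncalibrated stand-in while they wait.

Your 60%, though, is already a Tapestri measurement, from the same frozen pool, panel and pipeline you are about to use. Whatever shortfall that workflow has is built into it. Discounting it again would count the shortfall twice and spend reagents you don't need to spend. It is also a fraction of cells, which is the unit your goal is stated in.

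Work back to the number to load using your usual cell recovery, and go ahead with 5,000 genotyped cells as the target.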